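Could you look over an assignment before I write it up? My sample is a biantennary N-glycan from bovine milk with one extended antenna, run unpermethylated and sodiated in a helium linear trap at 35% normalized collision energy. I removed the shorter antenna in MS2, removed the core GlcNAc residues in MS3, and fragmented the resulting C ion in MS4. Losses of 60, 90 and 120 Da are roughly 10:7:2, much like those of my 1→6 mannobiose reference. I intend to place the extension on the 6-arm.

Your comparison is valid, and you can go ahead. An unbranched reference becomes misleading when the ion is made by cleaving the 3-arm from the branching mannose last. That route raises the 90 Da loss of a pure 1→6 isomer, giving about 4:6:1. You removed the core last, so the ordinary pattern of about 5:3.5:1 applies.

First, scale the 60 Da loss to 5. Your other two values become 3.5 and 1, within the expected 3.5±1 and 1±0.5.

Next, consider the alternative. An extended 3-arm would give a 90 Da loss at least five times as strong as either neighbor, whereas yours is weaker than the 60 Da loss. Assign the extension to the 6-arm, with no correction to the reference.

Finally, state the adduct, collision conditions and order of cleavages in your write-up. Include the mannobiose spectrum, since these ratios are empirical and it shows that the pattern holds on your instrument. Avoid claiming isomeric purity, because a small amount of the other isomer could hide within those tolerances.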